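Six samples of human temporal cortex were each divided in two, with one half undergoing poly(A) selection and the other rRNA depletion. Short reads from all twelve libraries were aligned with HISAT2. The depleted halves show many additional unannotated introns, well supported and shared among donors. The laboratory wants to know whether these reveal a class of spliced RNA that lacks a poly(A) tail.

Screen the junctions for flanking similarity and genomic copy number with EASTR before interpreting them. The test follows from how a false intron forms.

Suppose similar repeats A and B lie close together. An unspliced read from A carries an edit or variant that happens to match B. Starting in A and finishing in B removes a mismatch, so HISAT2 may prefer that path, particularly across a canonical motif. The genome sets this trap identically in each donor, and depletion supplies far more intronic reads to fall into it.

Three consequences follow. First, the two ends must resemble each other, so align 100-base windows centered on them and keep junctions with no alignment. Second, the shared sequence should be repetitive, so count genomic hits for each aligned segment's central 30 bases. Third, the supposed spliced product may already exist unspliced, so join 15 exonic bases from each side and map that.

When similarity straddles both sites in register, repeated hits for both segments or a contiguous hybrid hit flags a probable artifact. Remove flagged alignments, then compare the halves again.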